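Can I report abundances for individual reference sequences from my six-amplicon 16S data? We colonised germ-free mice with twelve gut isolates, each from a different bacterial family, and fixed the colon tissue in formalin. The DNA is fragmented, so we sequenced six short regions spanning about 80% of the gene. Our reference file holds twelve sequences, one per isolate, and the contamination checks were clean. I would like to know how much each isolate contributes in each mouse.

Yes, go ahead and report each isolate separately.

Identifying individual sequences becomes a problem when the reference is a huge, unclustered collection such as the full Greengenes database. There, an entry often has a close neighbour that differs only in bases you never read. Even with six error-free regions, only about two fifths of entries are unique, against about one fifth with V4. With that reference, you would need to count the distinguishable entries first and report the others as groups.

Your reference, however, contains twelve sequences from twelve families, and those are the organisms you put into the mice. Sequences that far apart differ at many positions within your amplicons, so no isolate has a near twin to be confused with. The two-fifths figure does not apply.

Assign reads to regions by primer, trim the primers, and fit one abundance vector across all six regions by maximum likelihood. Make the usual checks that each isolate amplifies and that a mock mixture is recovered well, and allow for 16S copy number if you want cell proportions.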